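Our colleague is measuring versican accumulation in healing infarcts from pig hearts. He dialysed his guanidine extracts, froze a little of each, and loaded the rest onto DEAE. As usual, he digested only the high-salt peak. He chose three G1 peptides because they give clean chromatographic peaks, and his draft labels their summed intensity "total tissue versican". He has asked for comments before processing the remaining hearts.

The label claims more than this fraction can deliver. Proteases in remodelling tissue release versican's G1 end as versikine, which can remain abundant in the tissue but carries no glycosaminoglycans. It leaves the column before the peak he kept. His peptides may therefore be weaker after cleanup, and hearts with more cleavage could appear to contain less versican.

He should digest the frozen aliquots, measure the same peptides there, and call the result "total extractable G1". The high-salt material remains useful for chain-bearing forms, for which he should add G3 peptides. These can come from intact molecules or C-terminal fragments and may rise while G1 falls, so the domains must be reported separately.

The balance in pig heart is uncertain, and a few paired injections at equal peptide load will show it. The peak-to-extract ratio approximates fractional G1 recovery divided by fractional protein recovery. On the next run, he should also save and immunoblot the earlier fractions. Finding versikine early and large versican late would confirm that the column worked and separated the fragments.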